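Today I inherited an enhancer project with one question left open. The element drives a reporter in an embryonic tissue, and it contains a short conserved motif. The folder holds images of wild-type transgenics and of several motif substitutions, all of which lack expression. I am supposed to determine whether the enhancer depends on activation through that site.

What I'm missing is a construct with the whole neighborhood gone. All these mutants could share a local defect that switches off everything else.

I'll make two nested truncations past the site and test them beside the wild type and two full-motif, same-length substitutions. If the site is central, I'll need internal deletions, which also change spacing. I'll tally expressing embryos among all transgenics, with tissue pattern and strength.

Loss after deletion too would support activation, allowing for the neighbors removed. Continued expression would mean the rest can manage without it.

That mismatch would send me to 50–80-bp inversions, with and without the substitution, at two sets of breakpoints. If the unmutated inversion works and the mutant revives, I'll favor disruption, remembering that evidence for this mechanism is thin.

A deletion could also remove both an activator and its opposing repressor. So before ruling activation out, especially without revival, I'll mutate nearby sites alone and with the original change, watching for increased or restored expression.

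Long-range conclusions must wait for endogenous edits.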